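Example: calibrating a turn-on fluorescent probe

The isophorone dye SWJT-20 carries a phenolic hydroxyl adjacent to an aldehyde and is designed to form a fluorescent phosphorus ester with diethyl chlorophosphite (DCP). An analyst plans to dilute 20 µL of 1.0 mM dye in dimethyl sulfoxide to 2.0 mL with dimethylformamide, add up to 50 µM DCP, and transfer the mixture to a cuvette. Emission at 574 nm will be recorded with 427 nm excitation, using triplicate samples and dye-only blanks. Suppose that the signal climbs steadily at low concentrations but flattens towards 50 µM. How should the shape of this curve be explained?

Let's count what goes into the cuvette. Diluting 20 µL of 1.0 mM dye to 2.0 mL gives us 10 µM. Each molecule has one phenol to react, so we can make at most 10 µM product, and 50 µM DCP is five equivalents.

Does all that DCP reach the dye? Probably not, because a chlorophosphite also reacts with trace water and can be consumed by the solvents, including our 1% dimethyl sulfoxide. But these competitors are in large excess, so they should take a roughly constant share. That stretches the curve along the concentration axis without creating a ceiling. Together with any incomplete reaction, it explains why we may need several equivalents to approach full conversion.

Next we follow the ester through the transfer. Could it hydrolyse or fade before we read it? Simple first-order loss over a similar delay would remove the same fraction from each sample, lowering the curve but preserving its shape. To create the flattening, loss would have to grow substantially with dose, through released acid, for example, or because the higher standards waited longer. That is possible, but nothing here points to it, and the limited dye already predicts a plateau. A fixed delay and a short time trace of the top standard would cover it.

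Finally, the light has to get in and out. The dye may absorb an appreciable part of the excitation, but its total concentration is fixed and DCP does not absorb at either wavelength, so this should only modestly reshape the response.

We should explain the curve as saturation of the probe. At low DCP, more reagent makes proportionally more fluorescent ester, and towards 50 µM little unreacted dye remains. We calibrate on the rising linear portion and dilute samples that read near the plateau. The position of the bend reflects these reaction conditions and does not imply a five-to-one stoichiometry.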